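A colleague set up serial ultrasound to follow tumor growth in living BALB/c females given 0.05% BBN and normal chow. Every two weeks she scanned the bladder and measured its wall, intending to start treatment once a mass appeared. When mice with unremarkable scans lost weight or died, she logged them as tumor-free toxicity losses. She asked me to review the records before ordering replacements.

Such records arise when cancer grows above the scanned field. These females most likely had invasive urothelial carcinoma of the renal pelvis or ureter, which reaches roughly nine in ten evaluable mice by 17–20 weeks. Bladder cancer reaches a fifth at most. Replacements will also often die before week 20. She should section both kidneys, both entire ureters and the bladder from every loss, since bladder histology shares the scan's blind spot. Feed must stay constant because it influences tumor location. Evidence is thin, so relabeling requires confirmed invasion and normal water intake.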